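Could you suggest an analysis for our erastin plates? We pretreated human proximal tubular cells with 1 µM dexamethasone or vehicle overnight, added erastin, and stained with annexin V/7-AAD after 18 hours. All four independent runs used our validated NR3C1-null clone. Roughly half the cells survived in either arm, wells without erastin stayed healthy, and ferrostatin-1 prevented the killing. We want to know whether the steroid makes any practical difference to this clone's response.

An ordinary paired comparison will do. A lone endpoint becomes risky when tubular cells can respond to glucocorticoids. In those cells, dexamethasone may increase erastin killing at 16 hours and reduce it at 24, apparently because receptor-driven ferritin induction and reduced labile iron come to outweigh glutathione loss.

Your clone lacks NR3C1, which encodes the glucocorticoid receptor. The route to that late protection is therefore missing, and you have no reason to add a dense time course or iron measurements for this question.

1. Apply the same gates to both arms and count double-negative cells as viable.
2. Average technical wells within each run.
3. Subtract vehicle viability from steroid viability to get four paired differences.
4. Report their mean with a 95% confidence interval, which for four runs is the mean ± 3.18 × SD/2.
5. Compare that interval with the smallest change you would care about.

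Survival near one half leaves room to detect movement either way. If the interval excludes meaningful changes, report no appreciable effect in this clone at 18 hours. If it is too wide, you need more replication.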